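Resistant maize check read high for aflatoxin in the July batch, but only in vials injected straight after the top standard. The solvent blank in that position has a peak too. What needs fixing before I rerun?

You need to fix carryover from the top standard, most likely on the autosampler needle. A peak in the solvent blank at that same position points to the injection system.

Replace and prime the needle wash, using something stronger than the mobile phase, such as 80% methanol or acetonitrile in water, and lengthen the wash before and after each injection. Then inject the top standard followed by three blanks from fresh, separate vials. Carryover fades across the series, and you want the first blank to show no peak, or less than about 20% of your lowest standard's response.

If it persists, clean or replace the needle seat, then the valve rotor seal. To check the column, follow the standard with a run that bypasses the injector. A peak there calls for a longer high-organic flush. Equal peaks in every blank would instead suggest contaminated solvent. If a trace remains, lower the top standard and dilute high samples into range.

For the rerun, order standards from low to high, with two blanks after the highest and one after the susceptible check. Use fresh aliquots of the retained extracts, since the needle may have contaminated the original vials. Also repeat any July entries that followed the top standard or a very high sample, because a good line could have been wrongly called susceptible.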